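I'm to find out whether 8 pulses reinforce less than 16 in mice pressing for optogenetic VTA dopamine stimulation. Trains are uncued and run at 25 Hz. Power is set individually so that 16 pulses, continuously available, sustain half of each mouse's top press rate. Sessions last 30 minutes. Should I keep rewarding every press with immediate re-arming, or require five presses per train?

Freely available reward makes me think of a saturated readout. Trains of 4, 8 and 16 pulses can look alike that way, probably because mice can't press any faster, and a 1 s lockout can pull them apart. Labs disagree about this, so it has to be checked against each setup.

That masking, though, needs both trains to push the animal near its limit, and our power setting already answers the question. My stronger train gives only half the top rate, on the very schedule I'd be using. An appreciably weaker reward should lower it. A ratio would add retraining and might extinguish responding.

I'll keep immediate re-arming, counterbalance the two trains across days, and compare rates within each mouse.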